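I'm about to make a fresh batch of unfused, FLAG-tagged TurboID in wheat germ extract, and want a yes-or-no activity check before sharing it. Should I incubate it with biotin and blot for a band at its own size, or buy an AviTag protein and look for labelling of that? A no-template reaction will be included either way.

Best answer: Your first option uses one molecule as both catalyst and target, which is worth a moment's thought. Such a test misleads when a protein does the chemistry well but makes a poor recipient. That is the trouble with unfused AirID, which shows no detectable band on itself even when active, perhaps for want of exposed lysines. It has to be tested on an acceptor substrate or, as a fusion, on a known partner.

You have TurboID, though, which was evolved by selection for self-labelling. It is known to meet both requirements.

So use the self-labelling blot. Incubate with 500 nM biotin at 26 °C, starting with one hour, and look near 35 kDa plus the tag for a band absent from the no-template lane. Skip the purchase, since TurboID can fail to label an AviTag substrate.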